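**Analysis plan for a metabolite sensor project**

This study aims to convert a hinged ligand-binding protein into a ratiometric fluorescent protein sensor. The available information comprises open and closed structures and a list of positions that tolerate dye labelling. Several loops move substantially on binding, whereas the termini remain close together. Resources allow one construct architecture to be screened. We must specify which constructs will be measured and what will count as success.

We will analyse terminal fusions of the intact protein, crossing all native and circularly permuted donors and acceptors without preselection. Sites will not be ranked by displacement or dye tolerance. Two inserted proteins may impair folding or closure, whereas adjacent termini can give good sensors, probably through fluorophore reorientation.

The primary measure will be the change in acceptor-to-donor ratio between full spectra at low and high ligand. A hit must show reproducible, opposite changes in the two peaks. Either sign will qualify, but intensity changes without this pattern will be rejected.

Hits will be retested with each linker independently set to three, five or seven residues. Reversible transfer will be confirmed from donor lifetimes as E = 1 − τ(sensor)/τ(donor alone). Because fusion and location can alter performance, we will titrate ligand, competitors and mixtures, and recalibrate in the destination compartment.

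Support for this architecture comes from few scaffolds. If no pair qualifies, or the termini prove necessary for function, we will propose insertions in exposed loops distant from the pocket.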